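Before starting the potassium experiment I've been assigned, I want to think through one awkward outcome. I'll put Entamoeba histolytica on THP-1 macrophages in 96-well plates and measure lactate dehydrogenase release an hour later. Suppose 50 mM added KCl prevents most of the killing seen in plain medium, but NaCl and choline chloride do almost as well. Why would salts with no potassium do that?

Those salts do protect macrophages and epithelial cells from this amoeba, and the reason is unknown. They might alter host channels, or hamper the amoebae through osmolarity or ionic strength. I can't build an interpretation on any of those guesses, though osmotically matched sorbitol would be a first check on a purely osmotic effect.

What I do know is that different potencies look alike near saturation. NaCl can be about threefold weaker than KCl and still nearly tie with it at 50 mM, so this outcome wouldn't rule out selectivity.

I'd titrate the three salts from about 3 to 50 mM, adding them just before the amoebae and taking killing in plain medium as 100%. Potassium sulfate would go alongside at half the KCl molarity, plotted as potassium. Then I'd check the fits and compare half-inhibitory concentrations with their confidence intervals.

In macrophages, choline may not separate cleanly from KCl. I'll claim selectivity only if the potassium salts agree and both controls need more, and otherwise report it as unresolved.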